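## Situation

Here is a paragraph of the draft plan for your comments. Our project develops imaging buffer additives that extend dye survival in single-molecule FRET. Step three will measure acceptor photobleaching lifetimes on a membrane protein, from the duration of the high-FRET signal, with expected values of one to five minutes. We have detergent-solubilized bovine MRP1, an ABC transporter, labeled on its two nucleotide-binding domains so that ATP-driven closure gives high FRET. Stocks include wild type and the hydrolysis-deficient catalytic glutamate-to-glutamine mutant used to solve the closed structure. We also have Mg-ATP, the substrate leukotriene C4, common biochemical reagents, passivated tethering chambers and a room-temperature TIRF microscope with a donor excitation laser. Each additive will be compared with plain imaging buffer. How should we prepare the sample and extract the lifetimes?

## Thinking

The natural choice is the glutamate-to-glutamine mutant with Mg-ATP and leukotriene C4, since wild type will hydrolyze ATP and reopen. But suppose the acceptor never bleached. What else would end the high-FRET signal?

Donor bleaching or detachment would, but both extinguish the two channels together, so they are recognizable. Blinking reverses if we keep recording. Reopening is harder, because the acceptor falls and the donor rises, just as with bleaching. From general knowledge of ABC transporters, this mutation slows hydrolysis greatly without necessarily making closure permanent. A closed structure shows that the state is well populated, but says little about whether one molecule stays there for five minutes.

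Would that matter if every buffer used the same protein? Suppose closure lasts three minutes on average. Rates add, so improving dye survival from one minute to five would move the observed duration from 45 seconds to under two minutes. The best additives would bunch together, and one that stabilized closure would pass for a photoprotectant. I don't know the actual reopening rate, but the risk is serious.

Could we trap wild type with vanadate instead? That might last longer, but it substitutes another unmeasured lifetime. Directly exciting the acceptor would show whether it survived, but we have only the donor laser. We can, however, vary its power, since bleaching depends on illumination and reopening should not. Better still, shuttering changes the light dose without changing peak intensity, which avoids assuming that bleaching is linear in power.

I would therefore tether the mutant, keeping detergent, saturating Mg-ATP and leukotriene C4 present throughout. For plain buffer and each additive, record at three illuminated fractions of the frame interval, with intensity and frame rate fixed. Fit high-FRET survival in elapsed time, censoring donor loss and the end of the movie, then plot the loss rate against illuminated fraction. The intercept estimates reopening and other dark losses. Report the reciprocal of the slope as the acceptor lifetime under continuous illumination, and replace raw high-FRET duration with that quantity in step three.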